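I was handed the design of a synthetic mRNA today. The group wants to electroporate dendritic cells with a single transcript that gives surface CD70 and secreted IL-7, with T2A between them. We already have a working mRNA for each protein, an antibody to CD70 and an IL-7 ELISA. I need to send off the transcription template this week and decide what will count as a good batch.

Normal secretion from a 2A construct does not show that its membrane partner reached the surface. A type II protein such as CD70 can be almost absent there when it follows a secreted protein. Delivering RNA still leaves both in one reading frame, so I should take the same precaution as with a plasmid.

CD70 goes first, then. I dislike leaving about twenty residues on its receptor-binding end, but losing display would be much worse. I will keep its signal anchor, add no leader and drop its stop codon. T2A comes next, followed by IL-7 with its own signal peptide and a stop.

I am extrapolating from 4-1BBL and IL-12, and the mechanism is unknown, so I will order the reverse template too. Both get compared with the mixed single mRNAs at equal total RNA. A good batch must pass intact-cell flow as well as ELISA, sampled early and at 48 hours because mRNA expression fades. T-cell co-culture follows. Weak activity would send me to an immunoblot for uncleaved product before I considered dropping the design.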